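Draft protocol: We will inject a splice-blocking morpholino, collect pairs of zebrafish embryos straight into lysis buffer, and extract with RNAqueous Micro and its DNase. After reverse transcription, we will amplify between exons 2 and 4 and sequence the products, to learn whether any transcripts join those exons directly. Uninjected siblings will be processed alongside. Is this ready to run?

Comments: Degradation is the obvious concern, but immediate lysis protects the RNA.

The plan does lean on a single cleanup ahead of a very sensitive assay, where anything left over can pass for target. At this input, RNAqueous leaves genomic DNA, some of it even after redigestion, while the RNeasy Plus Micro column leaves traces that take a multicopy repeat assay to see. Such residue can inflate expression estimates.

To mislead, though, DNA must be able to produce the result being scored. Yours is a sequence in which exon 2 runs directly into exon 4. The gene has introns and exon 3 between them, so it cannot supply that junction, even if DNA remains. Go ahead.

1. Extract with the kit as written.
2. Reverse transcribe and amplify injected and uninjected samples together.
3. Sequence the products and look for the junction.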